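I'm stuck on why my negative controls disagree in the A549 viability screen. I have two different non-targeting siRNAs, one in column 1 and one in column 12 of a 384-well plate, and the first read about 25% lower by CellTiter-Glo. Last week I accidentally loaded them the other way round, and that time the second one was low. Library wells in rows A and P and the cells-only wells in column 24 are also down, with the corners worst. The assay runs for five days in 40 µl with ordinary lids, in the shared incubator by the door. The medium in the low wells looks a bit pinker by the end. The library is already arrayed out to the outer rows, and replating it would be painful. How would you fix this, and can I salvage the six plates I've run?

This is an edge effect, almost certainly from evaporation. The low signal follows position when you swap the siRNAs, and pinker medium fits concentration or a rise in pH.

You can fix it without rearraying:

1. Use breathable seals or water-filled microclimate lids, and increase the volume to 60 µl, keeping the siRNA concentration constant. Check that the CellTiter-Glo will fit, or remove some medium first.
2. Keep plates unstacked in a vented, humidified box at the back of a quieter incubator.
3. Let freshly seeded plates settle for 30 minutes at room temperature, and equilibrate for 30 minutes before adding CellTiter-Glo.
4. Spread both controls across any free wells.

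Test this on one cells-only plate for five days, aiming for edges within about 10% of the centre. If that fails, transfer just the outer library wells into the interior of extra assay plates.

The six plates are probably usable for choosing hits. Don't normalise to column 1. Use the sample median with a B-score or loess correction, provided most siRNAs are inactive and related genes aren't grouped together. Check the corrected heat maps, especially the corners, and confirm that positive controls still separate. Retest all edge hits in interior wells, and rerun the worst corner wells regardless, since correction can't undo the effects of stress.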